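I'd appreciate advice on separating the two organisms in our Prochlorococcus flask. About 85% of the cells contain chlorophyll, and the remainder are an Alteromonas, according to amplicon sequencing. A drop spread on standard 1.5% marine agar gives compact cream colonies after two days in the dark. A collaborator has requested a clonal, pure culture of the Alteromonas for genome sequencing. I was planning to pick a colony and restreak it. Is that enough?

The organism you want already forms compact colonies on firm agar in the dark, which makes routine streaking appropriate. Trouble arises when the target is the cyanobacterium, which often needs bacterial support and is usually plated in gel soft enough for contaminants to swim through. That calls for drying dilute spots on a membrane above embedded helpers. Your heterotroph feeds on the marine agar itself, and Prochlorococcus will not form colonies under those conditions.

Touch one isolated cream colony with a sterile loop and streak it across a fresh plate in quadrants. Incubate it in darkness at the temperature you used before. Repeat from a single colony two more times, checking that the colonies look uniform and that an uninoculated plate stays blank.

Grow a final colony in marine broth, confirm under the microscope that no chlorophyll-containing cells remain, and verify its identity by sequencing the 16S rRNA gene. Then freeze a glycerol stock and send your collaborator material from that same culture.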